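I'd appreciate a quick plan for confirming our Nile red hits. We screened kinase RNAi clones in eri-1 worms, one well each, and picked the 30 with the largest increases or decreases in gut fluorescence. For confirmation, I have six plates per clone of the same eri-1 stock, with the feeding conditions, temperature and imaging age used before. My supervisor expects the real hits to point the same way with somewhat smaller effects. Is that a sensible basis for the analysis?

Yes, it is. Strong reversals become a concern when hits move from an RNAi-enhanced strain to wild type, where knockdown may be shallower or reach fewer tissues. You are staying in eri-1 under identical conditions, so neither changes. Expect the usual shrinkage that comes from selecting extreme wells, with some false positives falling to about zero.

Calculate log2(clone signal / same-day empty-vector signal) for each plate, and confirm clones whose effects hold in the original direction after correction for multiple testing. Report the new effect sizes, because the screening values are inflated by selection.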